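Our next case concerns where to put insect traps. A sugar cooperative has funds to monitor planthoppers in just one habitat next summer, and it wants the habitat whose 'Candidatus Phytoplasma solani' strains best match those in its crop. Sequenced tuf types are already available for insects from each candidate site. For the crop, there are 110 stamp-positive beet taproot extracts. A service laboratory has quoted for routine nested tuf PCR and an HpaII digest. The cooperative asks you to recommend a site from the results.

Your recommendation can only be as good as your picture of the crop, and that quotation may buy you half a picture. The routine primers can miss almost every second infected beet root. We do not know why, so you cannot assume that the missing roots resemble the rest.

Ask the laboratory to add a rescue step. Any sample lacking a clear 940 bp band after Tuf1f/Tuf1r and fTufAy/rTufAy should be started again from its extract, using fusAF1/tufBR1 in round one and fusAF2/tufBR1 in round two. Nearly complete typing is a realistic hope. Experience is geographically narrow, however, so request the number typed by each route.

Now suppose the beets mostly carry tuf-d. HpaII alone would have you call them tuf-b, and you might send the traps to the wrong habitat. Have each product cut with TaiI at 65°C and, separately, HpaII at 37°C, alongside all three reference types amplified the same way.

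Only then should you rank the sites, remembering that a shared type suggests a source without proving transmission.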